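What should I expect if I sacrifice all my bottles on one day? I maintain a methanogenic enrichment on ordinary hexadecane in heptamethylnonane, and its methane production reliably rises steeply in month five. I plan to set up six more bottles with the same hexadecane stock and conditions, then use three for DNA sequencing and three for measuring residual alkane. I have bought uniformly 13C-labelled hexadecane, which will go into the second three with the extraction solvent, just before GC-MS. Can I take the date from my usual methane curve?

Yes. Expect the two sets to be at the same growth stage, apart from ordinary variation between bottles.

Timing does become a problem when a culture has to grow on the labelled compound. A methanogenic enrichment can degrade uniformly 13C-labelled hexadecane many weeks later than the unlabelled form, although ordinary carbon isotope effects are small. Nobody knows whether the isotope or something in the preparation is responsible. In stable isotope probing, a shared date can therefore compare different growth stages and yield too little labelled DNA. For that experiment you would follow methane in both treatments, allow spare labelled bottles and extra months, and harvest active bottles by growth phase.

Your labelled hexadecane, however, goes in with the extraction solvent, when the incubation is over. All six cultures will have grown on the same ordinary stock, so neither the isotope nor any impurity accompanying it can have affected their growth. Your usual curve describes the very substrate they will receive.

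You can follow the normal procedure:

1. Inoculate all six bottles from one well-mixed culture, and include your usual substrate-free and sterile controls.
2. Assign bottles to sequencing or extraction at random.
3. Choose a date in the steep part of your established curve, and confirm with a routine headspace reading that the bottles are active.
4. On that date, collect the cells from the sequencing bottles and freeze them.
5. Add the solvent and a known amount of labelled standard to the other three bottles and the sterile controls, and extract each whole bottle, including its carrier layer.
6. Calculate residual hexadecane from the calibrated ratio of unlabelled to labelled signal, and compare it with the sterile controls.

The DNA and the alkane measurements will then describe the same stage of the culture. Go ahead and harvest all six together in month five.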